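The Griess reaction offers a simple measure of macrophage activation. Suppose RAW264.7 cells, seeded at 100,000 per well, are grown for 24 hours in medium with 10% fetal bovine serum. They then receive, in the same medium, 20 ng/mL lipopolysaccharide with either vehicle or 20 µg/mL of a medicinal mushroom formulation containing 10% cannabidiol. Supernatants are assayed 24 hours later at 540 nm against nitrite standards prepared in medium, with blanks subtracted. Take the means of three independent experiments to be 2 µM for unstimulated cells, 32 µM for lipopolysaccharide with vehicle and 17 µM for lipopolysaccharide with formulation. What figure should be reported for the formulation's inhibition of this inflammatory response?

I first need to isolate the response to lipopolysaccharide. Medium blanks remove the medium's background, but unstimulated cells still contribute 2 µM. The induced nitrite is therefore 30 µM with vehicle and 15 µM with formulation.

Could the treated wells simply contain fewer working macrophages? The formulation supplies 2 µg/mL cannabidiol, about 6.4 µM. Cannabidiol can be toxic at higher concentrations, especially without serum, but 10% serum binds much of it, and the remaining 18 µg/mL is a low dose of mushroom material. The wells also grow identically until treatment. Explaining the result would take the loss of roughly half their productive capacity, which I think unlikely at this exposure, although a parallel viability measurement would document that.

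The formulation is also absent from the standards, so any colour or chemical interference it causes would not cancel. However, colour would raise the reading and understate inhibition, while interference would have to hide 15 µM nitrite in competition with a large excess of Griess reagent. So little extract is unlikely to do that. Serum and medium effects are matched by the standards, and solvent effects by the vehicle wells.

I would report 50% inhibition of lipopolysaccharide-induced nitrite accumulation at 20 µg/mL, calculated as 100 × (32 − 17)/(32 − 2). The alternative of 47% describes the fall in total nitrite, including the unstimulated baseline.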